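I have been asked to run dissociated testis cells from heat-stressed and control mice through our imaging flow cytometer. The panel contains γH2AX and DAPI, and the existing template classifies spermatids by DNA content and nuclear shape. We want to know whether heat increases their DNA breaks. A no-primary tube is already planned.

Most people would start with intensity inside the DAPI mask, but that could include antibody bound to the adjoining acrosome. This cross-reaction is unproven, and labs disagree about round spermatids, so I'll check normal cells with peanut agglutinin and single-stain controls. Neither my blank tube nor bright sex bodies would expose it.

Only where signals overlap will I subtract the acrosome mask, widened by measured blur, recording inseparable cells as unscorable. Elongating spermatids have genuine γH2AX too, so I'll compare matched steps, using confocal sections wherever these flat images are ambiguous.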